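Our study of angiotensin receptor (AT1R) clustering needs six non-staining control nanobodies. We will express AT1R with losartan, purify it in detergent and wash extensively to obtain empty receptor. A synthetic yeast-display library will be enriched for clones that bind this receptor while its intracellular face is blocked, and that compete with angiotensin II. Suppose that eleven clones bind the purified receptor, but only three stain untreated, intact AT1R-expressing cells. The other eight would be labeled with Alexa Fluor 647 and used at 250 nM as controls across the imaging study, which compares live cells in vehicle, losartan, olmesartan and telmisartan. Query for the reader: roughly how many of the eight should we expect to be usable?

The recorded property of the eight clones is failure to stain untreated cells. The required property is failure to stain in four conditions, three of which load the receptor with an antagonist. These are equivalent only if the reason for the failure is unaffected by drug, and all eight are already known to bind some form of AT1R.

Several explanations would be harmless. An epitope exposed only in detergent, or covered by native glycans, could remain unavailable throughout. Binding to the intracellular face would also prevent staining, but the blocking step makes that unlikely to explain eight clones. Weak affinity is less reassuring, since a clone that scores negative in one assay may give signal at 250 nM, particularly on clustered receptor.

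The more consequential link is between washed receptor and empty receptor. Losartan dissociates fairly quickly, which favors its removal, but occupancy was not measured, and retention in the detergent preparation remains possible. Selection could then recover nanobodies that recognize the losartan complex. Even truly empty receptor might favor an inactive conformation that is rare on untreated cells and stabilized by antagonists. Competition with angiotensin II excludes neither case, because a nanobody can obstruct the large peptide while sitting above a small drug buried in the pocket.

Either mechanism would produce the observed split between purified protein and cells. Because the clones came through one selection, they may well share the same behavior. Olmesartan and telmisartan occupy overlapping sites and could support binding to different degrees, so a control might be dark in vehicle and bright with drug, confounding the very comparison being made.

Expect roughly two usable clones, possibly none, and do not count on six. This is a low-confidence estimate, and antagonist-dependent staining is a substantial but unproven risk. Make the six controls from nanobodies against unrelated targets absent from these cells, and confirm that each labeled control stays at background at 250 nM in vehicle and all three drugs.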